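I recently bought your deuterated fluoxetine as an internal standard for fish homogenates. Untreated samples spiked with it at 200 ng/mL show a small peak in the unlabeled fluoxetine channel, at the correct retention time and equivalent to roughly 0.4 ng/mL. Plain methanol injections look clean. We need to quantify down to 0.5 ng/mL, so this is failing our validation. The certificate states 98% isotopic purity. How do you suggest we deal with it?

Reduce the internal standard to 20 ng/mL. The peak is most likely a trace of unlabeled fluoxetine in the deuterated material: 0.4 out of 200 ng/mL is 0.2%, which is compatible with 98% isotopic purity. Most of the remaining 2% is normally partially labeled compound.

At 20 ng/mL, the contribution should fall to about 0.04 ng/mL, or 8% of your quantification limit. The usual acceptance limit is 20%, so 50 ng/mL would be borderline, while 10 to 25 ng/mL leaves a useful margin. If you can measure fluoxetine at 0.5 ng/mL, you should still have plenty of internal standard signal.

To confirm the source, inject fresh dilutions in clean solvent at 20, 50 and 200 ng/mL equivalents, alongside homogenate extracted without internal standard. A peak that scales with the spike comes from the standard. If only your old working solution gives a large peak, that solution has been contaminated and needs replacing. A peak in the unspiked homogenate points to the fish or the extraction, which methanol injections do not test. In that case, extract a water blank to separate the two, then change the control tissue or the reagents and labware accordingly.

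Once you have chosen the new level, use it in all calibrators, QCs and samples, and repeat accuracy and precision at 0.5 ng/mL, checking blanks from six independent homogenates. Also run your top calibrator without internal standard. Any signal it gives in the labeled channel now matters ten times more, and should be no more than 5% of the normal internal standard response. If it exceeds that, shorten the range and dilute high samples. Avoid subtracting the background, since that will not satisfy the selectivity requirement.

If the lower spike proves unworkable, you will need a lot with less unlabeled material or a more heavily labeled standard. Ask specifically for the unlabeled (d0) content, because overall isotopic purity does not tell you that.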